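Where does the error go when an assumption is wrong?

In lineage tracing, holding a crudely built cell family tree fixed while refitting its dates can exaggerate growth. Wrongly placed cells possibly push divisions towards the beginning, which the model interprets as rapid expansion of the population.

In NMR binding analysis, free and bound protein are usually assigned one signal decay rate. When the bound signal fades faster, the fit compensates with a smaller bound fraction, making the interaction look weaker than it is.

In both, the error moves into whatever may vary.

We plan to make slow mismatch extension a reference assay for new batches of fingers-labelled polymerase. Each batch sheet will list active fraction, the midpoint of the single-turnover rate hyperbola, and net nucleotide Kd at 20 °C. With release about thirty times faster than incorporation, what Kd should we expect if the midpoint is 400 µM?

Answering 400 µM fixes the mechanism, like the tree or the shared decay rate. Any unmodelled acceleration then inflates the midpoint, and we would record binding as too weak.

The midpoint alone cannot tell us: the net Kd may be near 400 µM, but limited evidence suggests it can be roughly four- to thirteenfold lower, despite slow chemistry and a good fit. A second nucleotide possibly speeds incorporation.

1. Titrate fluorescence from low micromolar nucleotide, using excess dideoxy-terminated DNA.
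2. Run stopped-flow with dideoxy and normal primers.
3. Fit these together with matching quench data.
4. Enter Kd and midpoint separately, stating the primers.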